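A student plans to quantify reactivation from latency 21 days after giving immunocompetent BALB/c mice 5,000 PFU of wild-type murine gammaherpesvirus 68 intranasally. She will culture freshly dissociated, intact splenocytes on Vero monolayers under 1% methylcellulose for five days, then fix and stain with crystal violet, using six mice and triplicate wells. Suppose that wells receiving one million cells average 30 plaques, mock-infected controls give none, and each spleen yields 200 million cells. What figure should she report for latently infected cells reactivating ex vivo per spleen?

Each plaque marks roughly one infectious centre, a splenocyte that released virus onto the monolayer. Preformed infectious virus could also make plaques and inflate the count, but that would require appreciable productive infection in the spleen at harvest. By day 21 after intranasal infection, immunocompetent mice have cleared the acute phase and splenic infection is overwhelmingly latent, so this contribution should be negligible. The clean mock wells also show that splenocytes alone do not produce plaques. The frequency is therefore 30 per million cells, or about 1 in 33,000. Scaling to 200 million cells gives 30 × 200, so she should report **about 6,000 latently infected cells reactivating ex vivo per spleen**.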